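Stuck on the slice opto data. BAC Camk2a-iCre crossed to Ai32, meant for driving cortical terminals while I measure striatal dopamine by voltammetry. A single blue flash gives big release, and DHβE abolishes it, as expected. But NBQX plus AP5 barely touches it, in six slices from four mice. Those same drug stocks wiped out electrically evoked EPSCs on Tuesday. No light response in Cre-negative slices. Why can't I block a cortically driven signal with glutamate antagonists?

Most likely the cholinergic interneurons themselves express ChR2, so the flash bypasses the glutamate synapse. BAC Camk2a-iCre recombines in most of these cells, as well as in cortical and spiny projection neurons, and Ai32 stays on permanently after even weak or transient Cre expression. The interneurons' acetylcholine drives release through nicotinic receptors on dopamine axons, which explains why DHβE works and NBQX plus AP5 doesn't.

Recombination varies between reporters, so confirm it in your cross. The quickest check is to stain spare sections for ChAT and look for EYFP by confocal, although bright neuropil can make membrane labeling hard to assign. The decisive test is to patch several large interneurons in NBQX, AP5 and picrotoxin, see whether they still fire to light, and then add 1 µM TTX. An inward current that starts within a millisecond and persists through a 500 ms pulse is a direct photocurrent.

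Incomplete block is a distant second. Tuesday's result validates your stocks, but not delivery on the voltammetry rig. Give 10 µM NBQX and 50 µM D-AP5 for fifteen minutes and retest with light just above threshold, since a saturated response can hide a partial block. Keep flashes at least 2.5 minutes apart so that rundown doesn't look like a drug effect. Direct excitation of dopamine axons is unlikely because it should survive DHβE, and your Cre-negative slices exclude a light artifact.

If the interneurons are positive, dimming or moving the light won't reliably isolate cortex, and this cross can label thalamic inputs too. I'd inject about 300 to 500 nL of AAV5-CaMKIIa-ChR2 per site into motor or prefrontal cortex of wild-type or Cre-negative mice, wait four to six weeks, and confirm that no striatal cell bodies are labeled. Expect smaller release that is blocked by both DHβE and the glutamate antagonists. If you need a genetic approach, Emx1-Cre crossed to Ai32 is a better choice, with the same checks.

Until then, describe the existing data as light-evoked, nicotinic receptor-dependent dopamine release, without attributing it to cortex.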